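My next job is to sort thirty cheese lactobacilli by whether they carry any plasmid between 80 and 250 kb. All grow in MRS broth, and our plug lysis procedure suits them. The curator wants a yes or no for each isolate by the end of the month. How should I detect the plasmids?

Pulsed-field electrophoresis after S1 nuclease is the obvious choice, though it sorts by mobility alone, and distinct molecules can share a mobility. One-stranded folds of guanine-rich DNA, I recall, can run among multistranded ones and be misassigned.

My equivalent would be a circle that stays in the well untreated, then runs with a similarly sized linear plasmid after S1. One band would represent two plasmids, making any count a minimum.

That may well happen here. Yet one plasmid and two both earn a "yes", and their shape doesn't enter into it. Overlap cannot change anything I'm reporting.

I'll run ordinary S1-treated plugs beside a lambda ladder and mark an isolate positive whenever a plasmid band falls within the range.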